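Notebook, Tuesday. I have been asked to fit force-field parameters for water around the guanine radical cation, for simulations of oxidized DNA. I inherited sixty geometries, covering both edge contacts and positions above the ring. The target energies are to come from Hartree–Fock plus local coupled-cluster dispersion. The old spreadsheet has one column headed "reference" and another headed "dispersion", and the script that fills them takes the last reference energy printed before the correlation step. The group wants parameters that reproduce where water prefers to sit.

My fit will inherit any error in its targets, so I first need to know what that script reads. In open-shell HFLD, the energy just before correlation may well belong to the quasi-restricted orbital (QRO) determinant. Dispersion needs those orbitals, but the Hartree–Fock interaction does not. For a hydrated aromatic radical cation, using QRO energies could add error approaching 1 kcal/mol, and I cannot assume it cancels between sites.

First, I will refill the reference column from unrestricted Hartree–Fock (UHF), taking E_UHF(complex) − E_UHF(cation) − E_UHF(water) with all three in the complex basis. I will not use an MP2 trial to choose the reference, because UHF can fail there and still work well here.

Second, I will add the QRO dispersion energy to make each target. Site differences matter, so I want TightPNO, TCutPNO = 10⁻⁸ and extrapolation from aug-cc-pVTZ and aug-cc-pVQZ. I must watch for failed virtual localization and leave the pair natural orbital space unextrapolated.

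Third, I will record ⟨S²⟩ for every complex and bare cation. Where it lies more than about 0.2 above 0.75, I will also calculate QRO and restricted open-shell totals. That is a loose warning level, and I will keep UHF unless I actually see strong contamination.

Fourth, I will check an edge geometry and an above-ring geometry with DLPNO-CCSD(T), along with any flagged case. The evidence favoring UHF is narrow and its cause unsettled, so I want confirmation for guanine. I will also look for large nondispersive correlation in the local energy decomposition. A hemibonded contact could be underbound by several kcal/mol with any reference, and would need full DLPNO-CCSD(T) targets.

Only then will I fit the parameters by least squares, holding back some geometries to see whether the site ordering is reproduced.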